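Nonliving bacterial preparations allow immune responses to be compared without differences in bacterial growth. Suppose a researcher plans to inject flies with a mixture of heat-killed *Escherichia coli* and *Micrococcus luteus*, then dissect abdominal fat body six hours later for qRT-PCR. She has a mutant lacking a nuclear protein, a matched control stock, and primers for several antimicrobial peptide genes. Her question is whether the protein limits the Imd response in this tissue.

The choice of transcript can decide whether any phenotype appears. A good marker of activation may be a poor marker of excess activation. Six hours after a strong *Providencia rettgeri* infection, for instance, Diptericins can be unaffected by loss of an inhibitor, while *Attacin D* (*AttD*) rises above wild type.

Yet *AttD* cannot simply be adopted here, because pathway dependence changes with the stimulus. It relies on Imd alone with *P. rettgeri*, but on both Imd and Toll with this heat-killed mixture. Shared input can hide the loss of a regulator such as Pickle, which represses transcription driven by Relish alone. The researcher should therefore proceed as follows.

1. Give the intended mixture to wild-type, Imd-deficient (*Relish* or *imd*), and Toll-deficient (*spätzle*) flies. Measure several candidate transcripts in fat body at six hours, including unchallenged flies of each genotype.
2. Prefer transcripts whose induction disappears without Imd but persists without Toll. If none qualifies, consider a different stimulus.
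3. Check that each preferred transcript exceeds challenged wild type in a known derepressed genotype, such as a *pirk* mutant. If it does not, change transcripts or dilute the challenge to look for a ceiling. This does not replace the second step, because Pirk acts near the receptor and its loss can show even in jointly controlled transcripts.
4. Measure the validated transcript in independent pools of mutant and control tissue, with and without challenge. Diptericin may serve as an induction control, but it need not agree.
5. Calculate ΔCt as target Ct minus reference Ct. Subtract the mean ΔCt of challenged wild type to obtain ΔΔCt, and report 2^(−ΔΔCt).
6. Confirm any increase by rescue or over a deficiency, since background mutations can alter a single peptide gene's response.

The evidence behind this advice covers two regulators and a few challenges at six hours, and findings elsewhere are mixed. The first three steps check whether it holds in the tissue at hand.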